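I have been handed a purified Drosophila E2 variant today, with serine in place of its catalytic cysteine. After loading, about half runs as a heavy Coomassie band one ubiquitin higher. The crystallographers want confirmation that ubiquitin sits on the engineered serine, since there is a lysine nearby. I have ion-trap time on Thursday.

I needn't write off routine in-gel trypsin, because abundant esters and thioesters can remain identifiable even after boiling. That rests on limited evidence, so I'll process charged wild-type E2 alongside, plus no-ATP controls, without DTT or iodoacetamide. A lysine-only search would miss my site, so I'll also allow 114.0429 Da on serine, threonine and cysteine. Heat and long alkaline incubations still strip esters, so any scarce batch gets room-temperature SDS. If nothing appears, I'll compare Arg-C Ultra plus Lys-C (3 hours, pH 5, 37 °C), which is unproven for diglycine.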